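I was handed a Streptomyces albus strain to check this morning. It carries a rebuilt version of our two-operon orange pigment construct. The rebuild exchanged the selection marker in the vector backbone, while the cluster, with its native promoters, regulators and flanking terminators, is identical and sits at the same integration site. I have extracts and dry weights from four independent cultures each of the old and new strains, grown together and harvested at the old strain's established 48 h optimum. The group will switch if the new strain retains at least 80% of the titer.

My first question is whether 48 h is a fair time for both strains. It might not be if the rebuild had put the operons under synthetic promoters. Strong ermEp1 derivatives can postpone production and keep it going for days, so an engineered strain harvested on its parent's schedule can look worse than it is. That would call for a long time course for each strain.

Here, though, both operons still have their native promoters and regulators, in the same surroundings. Nobody has replaced the elements that set their timing. I can use the established harvest and treat this as a routine comparison.

1. I will check the culture records to confirm that medium, inoculum and extraction volumes matched.

2. I will run the eight extracts by HPLC in random order, with a blank and pigment standards, diluting any that exceed the calibration range.

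3. I will calculate each titer as measured concentration × dilution factor × extract volume / culture volume extracted. Repeat injections will be averaged, because the independent culture is my replicate.

4. I will also divide titer by dry biomass per liter. That will help me see whether any shortfall comes from poorer growth or from less pigment per gram of cells.

5. I will take natural logarithms of the titers and calculate the difference in means, new minus old, with a Welch 95% confidence interval. Exponentiating the difference and its limits gives the titer ratio and its interval.

6. I will recommend switching if the lower limit exceeds 0.80. If the whole interval lies below 0.80, we keep the old strain. If it spans that value, I will plan a larger set of cultures at the same harvest time.

The samples already in the freezer suit the question, so I will book the HPLC.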